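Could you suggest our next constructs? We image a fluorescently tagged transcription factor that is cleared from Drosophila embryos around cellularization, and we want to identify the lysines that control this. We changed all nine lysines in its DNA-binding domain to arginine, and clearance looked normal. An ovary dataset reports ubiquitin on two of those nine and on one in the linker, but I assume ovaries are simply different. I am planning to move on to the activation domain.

Keep the DNA-binding domain on your list. One of your nine substitutions could be protective while the other eight cancel its effect, perhaps by making the protein unstable for another reason. Nobody knows how often this happens, and it does not prove your site is there, so check directly.

1. Let the ovary data set your priorities. Build three single mutants and one triple mutant covering the reported sites.
2. Measure each against the wild-type fusion before clearance begins, using identical microscope settings. Include your nine-site mutant. Losing an already weak signal says little, although a bright start cannot guarantee that the block is trustworthy.
3. Score the proportion of fluorescent nuclei at a fixed stage after normal clearance, and require agreement among independent lines.
4. If the triple persists, compare the likeliest site alone with the other two together. Persistence of only the single locates the effect. If no single works, test pairs for redundancy.
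5. Check nuclear localization and photobleaching recovery, in case the mutant merely binds chromatin more tightly.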